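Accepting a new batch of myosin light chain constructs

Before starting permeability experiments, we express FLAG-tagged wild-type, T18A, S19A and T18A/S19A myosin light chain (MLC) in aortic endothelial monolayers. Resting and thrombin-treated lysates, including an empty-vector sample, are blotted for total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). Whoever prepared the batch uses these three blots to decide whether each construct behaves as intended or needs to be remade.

1. Check the total-MLC blot against the vector lane. This identifies the introduced protein and shows that any blank phospho-lane contains it.
2. Accept a #3674 band in both stimulated wild type and S19A. Despite its label, this antibody also binds blotted S19A phosphorylated at T18 alone. Demanding a blank S19A lane would make you discard a good construct.
3. Require T18A and T18A/S19A to be negative with #3674, since neither can carry pT18.
4. Require a pS19 band in wild type and T18A only. This distinguishes true S19A from a mix-up with wild type.
5. Settle doubts on a Phos-tag gel, which separates forms that migrate together on ordinary gels. The S19A signal should match the one-phosphate band of FLAG-tagged wild type, below its two-phosphate band.
6. Do not overrule the blot with cell staining or native lysates, because the antibody can appear strictly di-phospho-specific in both.

Set no minimum intensity for S19A. The pattern is known from porcine aortic endothelium, so repeat step 5 whenever the cells, antibody or stimulus change.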